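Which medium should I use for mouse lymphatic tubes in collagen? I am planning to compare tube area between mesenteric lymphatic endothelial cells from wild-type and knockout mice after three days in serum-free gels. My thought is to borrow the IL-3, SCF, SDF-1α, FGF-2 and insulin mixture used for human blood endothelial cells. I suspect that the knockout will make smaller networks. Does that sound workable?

Check the medium on wild-type cells first. Human dermal lymphatic cells given just that mixture form mostly cords, which appear to fall apart. Adding forskolin, IBMX, SB239063 and tubacin from the first feed gives them branched, open tubes in two to three days. Your species and tissue differ, so neither outcome is assured, but if your controls barely form tubes, a real knockout defect could be hidden.

Cast 2 million cells/mL in 2.5 mg/mL collagen I and let it set for 30 minutes. Immediately feed Medium 199 containing Reduced Serum Supplement II with insulin, 50 ng/mL FGF-2, and IL-3, SCF and SDF-1α at 40 ng/mL apiece, choosing factors active on mouse cells. Give half the gels 100 µM IBMX plus 10 µM each of forskolin, SB239063 and tubacin in that same feed. Refresh each medium at 48 hours and fix at 72.

Look for lumens in CD31 confocal cross-sections, since a solid cord also occupies area, and measure toluidine blue gels at preset positions. Start the genotype comparison once you have a medium that gives hollow wild-type tubes.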